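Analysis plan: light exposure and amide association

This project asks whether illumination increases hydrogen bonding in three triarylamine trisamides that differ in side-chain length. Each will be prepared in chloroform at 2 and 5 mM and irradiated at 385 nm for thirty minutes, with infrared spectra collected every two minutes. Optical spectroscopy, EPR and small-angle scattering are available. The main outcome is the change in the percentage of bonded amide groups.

We will treat this outcome as an upper bound. Photogenerated radical cations also remove free N–H absorbance, and a few percent can affect several times as many molecules, apparently by mixed-valence association. We will therefore not subtract radical content as a correction.

Apparent bonding will be α = 1 − A/(cℓε), with A the 3433 cm⁻¹ integral, c total concentration, ℓ path length and ε the dissociated neutral compound's integrated molar absorptivity. Tables will give the estimate immediately before irradiation, maximum bonding afterwards, maximum increase, and radical percentage from TEMPO-calibrated EPR.

Bands near 3200 and 1566 cm⁻¹ will be attributed to oxidised species and excluded as evidence of bonding. Because these assignments have limited support, we will compare normalised 1566 cm⁻¹, 820 nm and EPR kinetics for each compound. N–H loss following them will be flagged as possibly oxidative.

A finding of light-driven assembly will require both growth at 3290 and 1655 cm⁻¹ beyond dark controls of matching age and thermal history, and agreement from prompt scattering.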